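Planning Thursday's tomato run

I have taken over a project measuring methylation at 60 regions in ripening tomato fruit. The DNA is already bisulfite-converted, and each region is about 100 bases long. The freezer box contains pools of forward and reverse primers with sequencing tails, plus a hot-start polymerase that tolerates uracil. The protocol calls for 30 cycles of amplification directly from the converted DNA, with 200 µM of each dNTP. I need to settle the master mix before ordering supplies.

Is there any reason to cut the nucleotides? I would consider 5–50 nM if Stoffel fragment and Ampligase were filling and closing inversion probes, where extra dNTP can favor empty or chimeric circles. Even there, labs disagree, and I would check with a sequenced titration.

But these are primer pairs for ordinary multiplex PCR. Nothing gets circularized, and exponential amplification consumes far more nucleotide than a single fill. I will keep 200 µM of each dNTP, include a no-template control, and confirm product sizes before sequencing.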